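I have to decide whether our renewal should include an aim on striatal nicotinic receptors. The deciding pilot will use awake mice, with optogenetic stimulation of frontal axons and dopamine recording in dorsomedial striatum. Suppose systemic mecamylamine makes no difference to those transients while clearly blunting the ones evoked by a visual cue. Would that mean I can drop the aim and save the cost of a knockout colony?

I would probably be abandoning a real mechanism. Even at 10 mg/kg, injection spares this optogenetic response while more than halving the visual one, yet mecamylamine infused at the recording site cuts it by roughly 60%. My pilot as drafted cannot justify dropping the aim.

I need a baseline, then a local infusion at 2 µg/µL and 0.06 µL/min, with retesting about 10 minutes after the pump starts. Each mouse must also get a matching saline infusion. The aim stays in, and that comparison will guide the colony order.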